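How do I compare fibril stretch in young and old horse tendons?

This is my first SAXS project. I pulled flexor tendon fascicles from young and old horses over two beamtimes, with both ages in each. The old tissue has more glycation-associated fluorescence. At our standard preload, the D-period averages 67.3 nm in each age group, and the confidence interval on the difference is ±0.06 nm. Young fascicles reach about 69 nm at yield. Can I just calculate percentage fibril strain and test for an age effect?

Yes, ordinary strain suits these data.

The thing to check with glycated collagen is whether the groups begin at the same period. Strong methylglyoxal treatment can shorten the preload period, D₀, by 1–2 nm, which is comparable to a native fibril's entire extension to yield. Extra strain may then simply reflect a shorter start, and you would lead with absolute D and stiffness in MPa/nm. Those high-dose figures say little about natural ageing, so your own measurement is what counts. Your groups agree to within about 0.06 nm, against an extension of about 1.7 nm. That is negligible, and you can carry on normally.

1. For every frame, calculate percentage strain as 100 × (D − D₀)/D₀, using that fascicle's own preload period.

2. Find tissue yield in the same way for all samples. A line parallel to the linear part of the tissue stress–strain curve, offset by 0.2% strain, works well. Record fibril strain at the frame where it crosses the curve.

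3. Look at the reflections around that frame. Expect broadening once yield has passed. If a peak separates into loaded and relaxing populations, use two Gaussians and report both.

4. For a modulus, take the steepest slope of smoothed fibril stress against fractional fibril strain. If the matrix carries little load, fibril stress is tissue stress over fibril area fraction. Use a fraction appropriate to horse tendon at each age.

5. Test age with beamtime as a batch factor, and account for fascicles that came from the same horse. Report the difference in yield strain with its confidence interval.

Put the two preload periods in your results so that readers can see they match. If you then find a clear age difference in strain, you can interpret it as a difference in how far the fibrils stretch.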